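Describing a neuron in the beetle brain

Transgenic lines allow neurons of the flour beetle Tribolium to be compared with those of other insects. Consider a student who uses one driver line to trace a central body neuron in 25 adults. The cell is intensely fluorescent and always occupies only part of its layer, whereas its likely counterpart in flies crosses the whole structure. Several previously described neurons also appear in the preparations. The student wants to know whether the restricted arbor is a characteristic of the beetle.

A claim about a species requires evidence from beyond one line. The genetic tool that reveals a neuron may also alter its growth, and every animal carrying that tool is exposed to the same influence. Repetition therefore cannot distinguish a beetle trait from a trait of the line. Neither can the complete expression pattern. Intense fluorescence makes undetected branches less likely, but a stunted cell can be perfectly bright.

The assessment has five stages.

First, calculate fractional coverage as arbor width divided by layer width, using a neuropil counterstain to place the edges. Irregular endpoints that disregard anatomical borders are a warning. Regular endpoints are no guarantee.

Second, treat the previously described neurons as internal controls, drawing also on specimens rejected for multiple labeling. Compare their extents with those of the same types in other beetle lines. A reduction affecting several types in just one line implicates that line.

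Third, and most important, locate the neuron by an independent route. Use an unrelated driver with the reporter and protocol held constant, or an electron microscopy reconstruction from another beetle genotype. With split drivers, preferably neither half should be shared. Establish identity from the cell body, fiber tract and other arbors, because selecting cells by restricted coverage would make the test circular.

Fourth, adopt the extent that the independent material supports. A reproduced partial arbor stands, while a full arbor in the same cell replaces it. Lacking either, describe the coverage as line-specific and possibly underestimated, and carry both extents through any circuit model.

Fifth, state how many lines and how many cells were examined. An unusual form confined to one line remains putative. Elaborate projections to different targets support a new type better than shortness or rarity does, since rarity can arise from chance labeling.

Many neurons, including columnar cells, normally fill only part of a layer. The grounds for caution are limited, qualitative observations in Drosophila, with toxicity an unproven explanation. The frequency and usual severity of the effect are unknown, so the second and third stages must establish whether it occurs in a given beetle line.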